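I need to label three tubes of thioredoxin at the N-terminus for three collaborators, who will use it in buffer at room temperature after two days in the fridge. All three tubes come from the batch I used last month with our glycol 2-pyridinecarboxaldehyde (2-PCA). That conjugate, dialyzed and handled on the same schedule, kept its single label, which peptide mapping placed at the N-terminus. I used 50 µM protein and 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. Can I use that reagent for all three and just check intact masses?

Yes, go ahead. Comparing several reagents matters when the protein, reagent or payload is new, because the attachment site and lifetime of a label depend on the pairing. In those cases, one added mass may not mean a terminal label. Your three tubes, however, hold the very protein whose conjugate you have already mapped and followed through the same handling. There is no new pairing to test, so intact mass is a suitable routine check.

1. Measure the concentration in each tube and bring the protein to 50 µM in phosphate at pH 7.5. Save a little untreated material as a mass reference.
2. Add the same 2-PCA to 5 mM, which is 100 equivalents. If the stock contains a cosolvent, match last month's final concentration.
3. Incubate for 23 hours at 37 °C. To make more conjugate, increase the volume while keeping the concentrations fixed.
4. Dialyze as you did before to remove free reagent. A period of 24 hours at 4 °C with buffer changes is suitable.
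5. Record an intact mass spectrum for each preparation. Divide the intensity of the singly modified protein by the total for unmodified and all modified forms to obtain the yield.
6. Compare each spectrum with last month's. If the product mass matches, the yield is similar and no additional peaks appear, accept the product as the N-terminal conjugate. If one differs, check that tube's concentration, the buffer and the reagent stock before releasing it.
7. Refrigerate the samples and hand them over with the yield, preparation date and intended day of use, so that everyone stays within the schedule you have checked.

You do not need to buy other reagents or repeat the mapping for these preparations.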